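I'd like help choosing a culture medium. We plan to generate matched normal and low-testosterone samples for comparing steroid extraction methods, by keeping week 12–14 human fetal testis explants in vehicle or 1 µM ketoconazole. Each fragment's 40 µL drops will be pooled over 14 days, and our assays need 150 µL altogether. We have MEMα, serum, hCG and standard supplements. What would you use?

Most people would worry about volume, but changes every 48 hours give you nominally 280 µL per fragment, well above your requirement.

I'd think harder about the option of boosting yield. When the low sample depends on incompletely inhibiting synthesis, anything that boosts synthesis may close the gap you set out to create. hCG can do this to ketoconazole-treated explants, probably by overriding the partial block, leaving you with two high samples and no test of extraction at the low end. This varies among labs, so check your first pairs.

Use MEMα with 10% serum and your standard supplements, without hCG or LH. Tissue of this age supplies enough testosterone by itself, and treated pools should come out about 30–45% lower. Keep DMSO at 0.1% in both. Give 1 IU/mL hCG only to separate fragments as a response control, and verify the gap between the unstimulated pools by LC-MS/MS before using them.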